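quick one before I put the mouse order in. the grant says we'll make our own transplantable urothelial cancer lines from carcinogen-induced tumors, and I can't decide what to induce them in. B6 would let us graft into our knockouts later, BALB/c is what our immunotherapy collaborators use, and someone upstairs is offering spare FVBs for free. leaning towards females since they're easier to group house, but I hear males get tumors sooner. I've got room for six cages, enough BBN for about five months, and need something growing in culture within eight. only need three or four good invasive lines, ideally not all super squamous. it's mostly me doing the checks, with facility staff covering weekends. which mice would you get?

I'd get male B6, matching your knockouts' substrain. They reliably develop invasive bladder tumors, and B6 females' slower onset would eat your culture time. Skip the FVBs, whose lines would suit neither host.

Choose BALB/c only if the collaboration matters more. Their females may give you mostly renal pelvis or ureter tumors and can die early, so weigh them from the first month, harvest by about week 17, and check both kidneys and ureters.

Order 24 B6 males at six to eight weeks old, in established groups of four, and never remix them. Give 0.05% BBN for up to 20 weeks and harvest around weeks 20 to 22. Weigh twice weekly from week 12, and leave weekend staff clear criteria for weight loss, hunching and straining.

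Squamous features are common, so culture eight to ten tumors separately, keep histology on each, and freeze viable fragments as backup. Plan on male recipients too, since females can reject male lines.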